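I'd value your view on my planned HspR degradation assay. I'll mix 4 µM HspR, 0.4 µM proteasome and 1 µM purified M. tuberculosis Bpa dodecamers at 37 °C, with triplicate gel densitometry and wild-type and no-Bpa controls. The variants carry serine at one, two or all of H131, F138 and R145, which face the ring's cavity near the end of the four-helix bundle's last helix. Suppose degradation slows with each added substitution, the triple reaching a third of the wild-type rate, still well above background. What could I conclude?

I first ask whether the serines could slow degradation by breaking the ring. Replacing three helical residues in every subunit could cost some stability, but these side chains face the cavity, so they are unlikely to be central to bundle packing, and the material is purified as dodecamers. With 1 µM rings against at most 0.8 µM proteasome ends, and assuming reasonably tight docking, roughly two thirds or more of the rings would have to fail during the assay. That seems unlikely, and sizing the triple variant after incubation at 37 °C would reveal it.

Could the variants dock or open the proteasome gate less well? Bpa does that through its C-terminal GQYL motifs, which remain intact and are separated from these positions by flexible linkers. I would not expect inward-facing substitutions to cause a threefold loss that way. Their position makes altered contact with substrate the simpler explanation.

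Taking the values as initial rates, I would conclude that H131, F138 and R145 contribute cumulatively to efficient Bpa-dependent HspR degradation, most likely by forming part of a substrate-engaging surface inside the ring. The triple's remaining activity shows that these side chains are not essential under these conditions, and suggests that other contacts also contribute. I would not translate a threefold slower rate into threefold weaker affinity, because turnover at one HspR concentration combines capture with transfer into the proteasome. A direct HspR binding comparison of wild type and triple would be the next step to claim recognition specifically.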